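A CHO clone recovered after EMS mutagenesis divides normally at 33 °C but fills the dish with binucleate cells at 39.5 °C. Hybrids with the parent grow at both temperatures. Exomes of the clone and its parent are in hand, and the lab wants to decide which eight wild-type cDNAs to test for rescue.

A cell fails whenever its need for a protein exceeds its supply, and heat can change either quantity. If the need appears only at 39.5 °C, a supply of zero gives exactly this phenotype. It follows that homozygous or hemizygous stops, frameshifts and canonical splice variants absent from the parent must stay alongside missense changes. It also follows that dispensability at 37 °C cannot count against a gene. Whichever quantity changed, binucleate cells point toward cytokinesis, so rank by involvement in that and neighboring processes, and choose eight cDNAs covering both explanations.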